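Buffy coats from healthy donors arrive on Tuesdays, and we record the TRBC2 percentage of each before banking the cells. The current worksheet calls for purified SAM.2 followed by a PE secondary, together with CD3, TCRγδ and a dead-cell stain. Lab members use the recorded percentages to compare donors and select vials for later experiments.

The worksheet relies on indirect SAM.2 staining with no TRBC1 partner. Dim cells could vanish into the negative peak, creating apparent donor differences of 20 points or so. Not every laboratory sees this, so check locally.

1. **Add conjugated JOVI.1 against TRBC1**, because it exposes missed TRBC2+ cells as double negatives. Verify that the secondary does not bind it and the panel does not dim it.
2. **Plot both chains on live CD3+TCRγδ− singlets from several donors.** A sound stain yields two separate clouds and roughly 3% double negatives or fewer.
3. **If it fails, test JX1.1 or KFNM.** Both can separate clearly. Simply dropping double negatives from the denominator leaves the result biased.
4. **Record validated TRBC2+ counts as a percentage of the whole αβ gate.** This should nearly match the TRBC1-negative percentage.
5. **Until then, enter the TRBC1-negative percentage, marked "inferred."** This requires healthy, unstimulated cells and two clean peaks. Clinical material needs both stains, since tumors may express neither chain and TRBC1 alone can give artifactual dim populations in benign samples.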